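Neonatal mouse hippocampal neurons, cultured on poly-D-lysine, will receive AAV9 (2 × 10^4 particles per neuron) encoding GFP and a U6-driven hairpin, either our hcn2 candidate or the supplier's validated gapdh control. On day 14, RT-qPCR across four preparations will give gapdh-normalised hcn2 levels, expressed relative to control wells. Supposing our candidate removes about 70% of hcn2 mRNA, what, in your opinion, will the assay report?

The assay will overstate the knock-down, probably reporting roughly 90% or more when the truth is 70%. The control hairpin silences gapdh, which is also the gene you normalise to.

In candidate wells, hcn2 falls to 0.3 of normal and gapdh stays at 1, giving a ratio of 0.3. In control wells, hcn2 stays at 1 while gapdh falls. If the validated hairpin leaves a quarter of the gapdh message, the control ratio becomes 4. The reported level is then 0.3 divided by 4, or 0.075, an apparent knock-down of about 92%. The exact figure depends on how well the control works across the culture, including any untransduced glia. Even a halving of gapdh would give an apparent 85%, and with the stronger control a completely inactive candidate would appear to remove 75% of hcn2. All four preparations share this bias, so their agreement will not expose it.

One might also ask whether AAV9, GFP or hairpin expression itself shifts hcn2. Both arms receive the same capsid, dose, reporter and promoter, so such effects should largely cancel in this comparison. The difference that matters is the control hairpin's target.

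I recommend using a scrambled or other non-targeting hairpin at the same dose as the baseline, and normalising to two reference genes checked for stability across the arms, such as Hprt and Ppia. Keep the gapdh hairpin as a positive control for delivery and silencing. If the samples already exist, rerunning the cDNA with those references will remove the arithmetic error, although neurons depleted of a glycolytic enzyme remain an imperfect baseline. The raw Ct values should reveal the problem, with gapdh appearing roughly two cycles later in control wells at equal RNA input.

With the corrected design, the candidate should read about 0.3 of control.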